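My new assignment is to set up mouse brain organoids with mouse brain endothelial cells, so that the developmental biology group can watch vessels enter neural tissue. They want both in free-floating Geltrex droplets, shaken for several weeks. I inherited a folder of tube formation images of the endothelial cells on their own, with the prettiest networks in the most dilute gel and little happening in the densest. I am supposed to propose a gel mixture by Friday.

I am tempted to copy the best well, but where do I need the vessels? I need them on and in the organoid. The droplet only has to hold the cells nearby and release them as it degrades and the tissue grows outward. An empty-looking well therefore gives me no grounds to reject dense gel.

What the folder cannot tell me is whether a droplet survives being rinsed off Parafilm and shaken. With human organoids, 60% is already fragile, whereas 80% is manageable and still produces networks. Going to 95% makes vessels patchy.

I will propose 80%, made from 20 µL of Geltrex and 5 µL of medium holding 50,000 cells per organoid. That guidance is thinly supported even for human cells, and mouse tissue may grow and clear gel at another pace. So I will also embed organoids at 70% and 90%, with equal cell numbers and full handling. I will log breakage and droplet area, then assess CD31 networks and ingrowth. I will dilute only if 80% disappoints on the tissue and softer droplets stay whole.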